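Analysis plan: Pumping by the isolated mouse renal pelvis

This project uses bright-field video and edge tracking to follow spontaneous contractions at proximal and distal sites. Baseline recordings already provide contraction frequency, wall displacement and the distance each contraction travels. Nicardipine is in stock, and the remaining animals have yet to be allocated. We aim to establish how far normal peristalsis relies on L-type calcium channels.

We will compare nicardipine with isradipine across concentrations, running the T-type inhibitor TTA-A2 and vehicle in parallel groups. Each tenfold increment, from 1 nM to 10 µM, gets ten minutes of equilibration and five of filming, summarised per animal.

Nicardipine alone could miss a role for the relatively resistant Cav1.3, whereas arrest under isradipine could involve T-type inhibition. Both explanations remain untested. If both drugs suppress contractions below 1 µM, that will support L-type dependence. If only isradipine does, we will report "isradipine-sensitive contractions". A TTA-A2 effect will implicate T-type channels without identifying isradipine's target.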